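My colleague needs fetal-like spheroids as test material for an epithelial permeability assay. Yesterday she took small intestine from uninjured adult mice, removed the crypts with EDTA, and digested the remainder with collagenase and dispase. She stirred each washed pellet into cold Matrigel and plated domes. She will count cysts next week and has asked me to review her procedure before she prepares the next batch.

Stirring the pellet into gel is standard for crypts, but it denies these wall-derived cells an initial attachment step, and roughly two thirds of mice may give nothing. She should set Matrigel in the wells first, add the washed cells in liquid EGF/Noggin/R-spondin medium, and allow one hour at 37°C. Only then should she remove the liquid, cover the attached cells with more gel, and feed once it sets. Most or all animals should then be productive. The evidence comes from one laboratory, so she can check by plating her next digest both ways.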